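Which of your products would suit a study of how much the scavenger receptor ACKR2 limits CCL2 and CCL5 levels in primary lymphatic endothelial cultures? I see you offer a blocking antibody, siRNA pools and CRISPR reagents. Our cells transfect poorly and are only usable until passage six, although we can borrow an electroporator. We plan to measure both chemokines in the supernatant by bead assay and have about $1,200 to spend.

I'd start with the blocking antibody and a matched isotype control. It needs no transfection, uses no extra passages, and acts within the experiment. Before ordering, check that the datasheet shows inhibition of chemokine binding or uptake in your species. I can't confirm current prices here, so cost the bead assay first, as it could take half your budget.

I would run the study this way:

1. Confirm ACKR2 expression by qPCR at passage two or three, since it can be low in culture. Interferon gamma, at around 20 ng/ml for 24 hours, can raise it, but also changes chemokine production.
2. Preincubate confluent cells for 30 to 60 minutes with 1, 3, 10 and 30 µg/ml antibody or isotype, preferably azide-free, and leave it in throughout.
3. Verify blockade by measuring uptake of about 20 nM fluorescent CCL2 over an hour at 37°C. Excess unlabeled CCL22, which binds ACKR2 but not CCR2, shows what full inhibition should look like.
4. Collect supernatants at 6 and 24 hours, with and without 10 ng/ml TNF, since resting cells may make little CCL5. Use small medium volumes and ideally three donors. Pilot the dilutions, because CCL2 can exceed the standard curve.
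5. Measure CCL2 and CCL5 mRNA alongside. More protein with unchanged mRNA supports reduced scavenging.

If blockade is incomplete or you need genetic confirmation, electroporate Cas9 protein with two or three synthetic guides at passage two or three. Use the bulk population about a week later, as there is no time for cloning. Include a control guide and aim for at least 70% disruption by sequencing.

The siRNA pool is the better fallback if money is tight and partial, temporary loss is enough. Electroporate it alongside a nontargeting pool, then check knockdown and assay at 48 to 72 hours.

CCL5 sticks to cell surface glycosaminoglycans, so supernatant measurements may understate its response whichever reagent you choose.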